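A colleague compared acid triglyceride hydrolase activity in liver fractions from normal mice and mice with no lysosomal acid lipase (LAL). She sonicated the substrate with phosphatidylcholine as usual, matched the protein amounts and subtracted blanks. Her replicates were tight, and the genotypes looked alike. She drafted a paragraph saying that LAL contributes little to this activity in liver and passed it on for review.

Rates like these arise from several enzymes sharing one substrate, with the droplet surface influencing how much each contributes. LAL requires negatively charged phospholipids to work fully. Other acid lipases in liver do not, so her emulsion favoured them. Compensation or differing fraction composition could have closed the gap further. Her conclusion does not follow, however many mice she adds.

She should reassay the same material with 300 µM triolein in 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally supplemented with 17 µM bis(monoacylglycero)phosphate. This should expose the deficiency. Her original recipe remains useful for examining the other lipases.

Both emulsions should be tested with and without the LAL inhibitor Lalistat 2 at 20 µM. The activity lost estimates LAL, and the rest deserves its own column in absolute units. Even her original emulsion may show roughly two-thirds inhibition in controls and almost none in knockouts, because equal totals can conceal different enzymes.

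How often totals match so closely is poorly established. The paired assays, together with lysosomal enrichment markers, will test the explanation in her samples.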